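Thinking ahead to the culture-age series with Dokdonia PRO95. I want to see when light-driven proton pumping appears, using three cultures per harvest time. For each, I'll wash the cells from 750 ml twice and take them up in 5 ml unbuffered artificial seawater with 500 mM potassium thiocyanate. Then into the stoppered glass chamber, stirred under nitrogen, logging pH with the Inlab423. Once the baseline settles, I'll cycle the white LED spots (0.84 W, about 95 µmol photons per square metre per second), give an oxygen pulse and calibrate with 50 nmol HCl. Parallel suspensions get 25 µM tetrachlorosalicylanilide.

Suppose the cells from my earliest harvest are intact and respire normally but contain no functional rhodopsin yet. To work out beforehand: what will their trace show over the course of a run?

I picture these cells being washed free of nutrients, concentrated and placed in thiocyanate. Under nitrogen, they use up the remaining oxygen, respiration stops and their proton gradient relaxes, so the external pH drifts and then settles. Thiocyanate crosses the membrane and cancels the voltage that would otherwise limit proton export.

Could that treatment leave them unable to respond? The thiocyanate is a substantial salt load, and they have no external food. But these are marine cells, taken to be intact and respiring, and a small oxygen pulse demands very little internal substrate from 750 ml worth of biomass. A long wait might shrink the response, but I wouldn't expect it to disappear.

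Now the lights come on. Carotenoids absorb some light, but without functional rhodopsin the cells cannot use it to pump protons, and they make no oxygen. I do wonder whether the electrode could respond instead, through its silver/silver chloride element or through warming. However, this illumination is only about 20 W per square metre, or roughly 10 mW over the sample. Even complete absorption would warm 5 ml by only about 0.03 °C per minute, shifting pH by less than roughly a thousandth of a unit per minute. A sizeable direct response from a glass electrode is also unlikely in such modest light, and it would persist with uncoupler, exposing it as an artefact.

When oxygen arrives, the respiratory chain restarts and exports protons until that oxygen is gone, after which they leak back.

I therefore expect a settling baseline, no reproducible deflection at light-on or light-off, a transient acidification after oxygen, and a sharp, sustained pH drop with the 50 nmol HCl. With tetrachlorosalicylanilide, the light periods should stay flat, the oxygen transient should largely or completely vanish, and the HCl step should remain.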